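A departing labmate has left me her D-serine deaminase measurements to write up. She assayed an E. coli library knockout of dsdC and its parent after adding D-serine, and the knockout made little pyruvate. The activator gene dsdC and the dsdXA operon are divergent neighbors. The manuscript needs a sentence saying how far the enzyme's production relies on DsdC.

Before writing that sentence, I need to know what this knockout actually lost. A deletion running into dsdXA or its promoter could abolish activity on its own, making DsdC look essential either way.

I will retrieve the construction primers, find their homology arms in the parent genome, and check everything between them against the current annotation on both strands. If the operon or its control sites are affected, her numbers describe a combined disruption. I will then remove only an internal portion of dsdC, sequence the junctions, and repeat the assay.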